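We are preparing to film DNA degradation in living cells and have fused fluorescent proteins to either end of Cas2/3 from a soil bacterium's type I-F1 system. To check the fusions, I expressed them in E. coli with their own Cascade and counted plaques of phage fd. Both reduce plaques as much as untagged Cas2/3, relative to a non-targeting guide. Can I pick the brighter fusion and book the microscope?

Your phage, fd, is a single-stranded DNA phage very closely related to M13, which type I-F1 Cascade can suppress with no help from Cas2/3. A tag could therefore have ruined the enzyme without changing your plates.

That behaviour is known from just one system, so check yours by plating fd on cells with Cascade and the targeting guide but no Cas2/3. Keep expression at the level you intend for imaging. If protection vanishes, plaques are a valid test of the fusions. If it stays complete, they tell you nothing about either one.

In that case, clone the fully matched protospacer and PAM into a multicopy vector. Introduce it into both fusion strains, the untagged strain and the Cascade-only strain, with a non-target vector in parallel. Plate dilutions with inducer, selecting for every plasmid, on three independent occasions. Express interference as non-target over target transformants per microgram.

Expect some interference from Cascade itself. Choose a fusion that clearly exceeds this background and approaches the untagged protein, and confirm that it degrades DNA when purified. Brightness can break a tie.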